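Delivery particles with no luminescent tag can still glow in the tag's assay, possibly because their proteins weakly activate the detection enzyme. I note that a buffer blank hides this, inflating estimates of scarce cargo.

My other reading concerns fly muscle. The driver that turns on a transgene can itself reduce responses to transmitter packets, mechanism unknown, so wild type makes the transgene look responsible. Both baselines leave out too much.

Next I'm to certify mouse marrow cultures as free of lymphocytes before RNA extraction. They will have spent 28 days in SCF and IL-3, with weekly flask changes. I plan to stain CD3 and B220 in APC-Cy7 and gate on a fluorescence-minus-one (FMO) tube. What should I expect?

Again the control discards the vehicle along with the feature, so the vehicle's own effects will count as signal. My antibody molecules are the particles, and their antigen recognition is the tag. Mast cells will dominate and bind antibodies nonspecifically. I expect a broad, dim population above the FMO boundary, which could make me reject clean cultures as contaminated.

I'll gate above that population using a fully stained tube in which CD3 and B220 are replaced by controls matched for isotype, fluorochrome and concentration. This background can also be suppressed, so sample and control both get heparin with their Fc block. An extra isotype tube without heparin should show the difference, and lymphocytes in fresh marrow must still clear my gate.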